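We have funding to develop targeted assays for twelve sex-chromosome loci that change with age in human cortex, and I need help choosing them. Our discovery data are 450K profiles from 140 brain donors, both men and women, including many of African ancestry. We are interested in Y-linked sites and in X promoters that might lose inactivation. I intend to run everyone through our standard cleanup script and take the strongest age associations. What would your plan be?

Your ranking depends on whether that script really screens X for variants. Some standard lists remove many autosomal probes and no X probes, so you could spend assays on signals driven by genotype.

1. Audit the polymorphism list before anything else. Link it to the manifest and count distinct probes chromosome by chromosome, without extrapolating from the total. Read an X count of zero as absent coverage. You will see this if the script uses Chen 2013. Fewer than ten on Y is ordinary and may be correct.

2. Adopt a recent annotation with X entries you have counted, preferably one examining the extension site and last five probe bases. For minor allele frequencies over 1%, about 150–180 X probes should go. That describes what annotations flag, and the number truly affected is uncertain. Because references may miss variants in your African-ancestry donors, inspect candidates' fluorescence intensities too.

3. Give the cross-reactive list its own audit. It should mark around 800–1,300 probes on X and 115–175 on Y. Chen's covers both, which says nothing about its polymorphic counterpart.

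4. Judge Y detection p-values and variability using only donors with a Y. Everyone else contributes background, so pooling can cost you most of the Y probes. There is no need to split bead counts or X detection by sex.

5. For the inactivation question, consider setting aside repeats and cancer-testis promoters, since those promoters tend to be methylated on active and inactive copies alike. Confirm that any candidate in a retained repeat or the X-transposed region aligns specifically.

6. Keep a table of removals per chromosome for every stage, and explain any surprising zero or almost complete loss. Publish it with reference versions and frequency cutoffs. If you retain a list without X entries, state that X was not screened for polymorphisms. Count afresh if you change annotations or move to EPIC.

Then fit the age models and choose your twelve.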